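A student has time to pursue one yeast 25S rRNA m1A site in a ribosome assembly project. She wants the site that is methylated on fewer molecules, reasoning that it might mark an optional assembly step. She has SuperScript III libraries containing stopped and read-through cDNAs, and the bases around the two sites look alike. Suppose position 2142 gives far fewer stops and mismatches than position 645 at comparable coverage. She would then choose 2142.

Question 1. What would these readings allow her to say?

She could say that 2142 has the weaker signal. In yeast 25S rRNA, the two sites are equally methylated, yet SuperScript III reports 645 at roughly its true level and 2142 well below it. The apparent likeness of their surroundings is no safeguard.

She should count stops and mismatches at each site, add them, and divide by the stops plus all reads passing through. Her starting point is to regard the result as a plausible lower bound on the methylated fraction. The remaining reads cannot be assumed to represent unmethylated ribosomes.

Question 2. Why does 2142 read low, and does her choice depend on the explanation?

The likely reason is that the enzyme more often passes the m1A there and inserts the correct T, making methylated molecules look unmodified. It is also possible that stopped cDNAs are recovered unequally. Her choice does not depend on settling this. Under either explanation, a poorly detected site resembles a lightly methylated one, however many reads she collects.

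Question 3. What must she do before selecting a site for being less methylated?

First, she should purify 25S rRNA from each of the two single methyltransferase knockouts. Each site has its own enzyme, so each sample keeps one m1A site, whose identity is known even after digestion. Second, she should digest a portion to nucleosides and determine occupancy by liquid chromatography–mass spectrometry with an isotope-labelled standard. Third, she should sequence another portion of each preparation and calculate the signals. Finally, she should compare the 2142-to-645 signal ratio with the corresponding occupancy ratio. A difference beyond measurement error establishes unequal detection.

Unless independent measurement shows lower occupancy at one site, she should drop that criterion and choose by relevance to the assembly step she wants to study.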